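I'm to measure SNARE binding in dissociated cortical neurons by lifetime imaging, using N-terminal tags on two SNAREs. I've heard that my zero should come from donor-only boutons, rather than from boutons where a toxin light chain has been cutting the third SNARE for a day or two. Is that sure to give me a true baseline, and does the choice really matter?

Yes on both counts. Without an acceptor there can be no transfer, so donor-only boutons give a true zero. Cleavage empties the shaft signal in these neurons, but boutons stay bright at about 12–16% bound, nearly half their usual value. Subtracting that would throw away real FRET. The remainder survives with release blocked, so I can't read it as readiness to release, and cleavage alone can't establish that it comes from binary complexes. I'll add donor-only coverslips to each preparation and list what survives as toxin-resistant FRET.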